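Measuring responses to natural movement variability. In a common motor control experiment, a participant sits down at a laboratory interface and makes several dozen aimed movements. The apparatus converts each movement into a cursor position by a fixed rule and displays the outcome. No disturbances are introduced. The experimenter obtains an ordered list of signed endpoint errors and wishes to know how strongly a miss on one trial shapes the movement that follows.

Isolate each participant's steady-state trials before estimating anything else. Early errors mainly reflect learning the interface, and their size and shared sign bias a whole-session rate downward. Starting with the final ten trials, grow a window backward one trial at a time to the beginning, computing a robust mean error and its 95% confidence interval at every length. Select the window whose interval is narrowest, and verify that its errors are level near zero. There, robustly regress error change on current error, including an intercept. The negated slope indexes correction.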